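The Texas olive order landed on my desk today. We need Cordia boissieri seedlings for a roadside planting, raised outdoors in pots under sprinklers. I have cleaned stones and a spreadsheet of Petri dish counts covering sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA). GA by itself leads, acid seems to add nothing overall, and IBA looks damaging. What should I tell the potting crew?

I cannot cut acid or IBA on this evidence. In draining pots, GA alone may do no better than untreated seed, while all three together can give several times as many seedlings. Perhaps irrigation leaches GA before it penetrates an unscarified stone, and the powder encourages mold only in constantly wet dishes. Neither explanation has been tested, so I need our own pots to settle the choice.

I will set up six groups of about 70 stones under the sprinklers: untreated, acid, GA, IBA, acid plus GA, and the full combination.

The full recipe starts with 95% sulfuric acid for 120 minutes, handled with proper acid protection. It goes first because it would degrade the hormones. After neutralizing, washing and drying, I will soak in 100 mg/L GA for 24 hours, drain, dry, and finish with 3% IBA powder.

I will count for at least two months and compare live seedlings per stone with a binomial model. If sowing cannot wait, the main batch gets all three steps, alongside small comparison groups.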